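Overexpressed CHD6 suppresses the PAR you want to co-precipitate

In HEK293 cells treated with hydrogen peroxide, overexpressing the GFP-tagged chromatin remodeler CHD6 strongly lowers poly(ADP-ribose), or PAR, compared with GFP alone, even when the PAR-degrading enzyme PARG is inhibited. The usual binding test is to induce PAR, pull down the tagged protein and blot for the polymer. Here that leaves too little PAR to work with, and an empty lane could make you dismiss a real association. By default, supply PAR on beads for CHD6, and trust no negative co-immunoprecipitation without clearly induced PAR in the input.

Suppression requires CHD6's ATPase and double chromodomain, at least in A549 cells lacking their own CHD6. The likely explanation is that stronger antioxidant defenses limit DNA damage, so less PAR is made. This is unproven, and CHD6 could instead compact chromatin or act directly at damage sites. The advice is the same either way.

Overexpressed CHD6 also lowers PAR in wild-type A549 cells, whereas the related remodeler CHD4 does not. Overexpressing the antioxidant enzyme HMOX1 lowers it in CHD6-deleted A549 cells. Cells overexpressing CHD6 still make enough PAR after laser damage to recruit it, but you should not assume that other damage sources or proteins are safe.

For a workable bead assay, lyse cells in NETN buffer containing protease inhibitors and 5 µM PARG inhibitor, which protects the supplied PAR. Working at 4 °C, load streptavidin-agarose with 50 µL of 10 µM biotin-PAR in PBS for 30 minutes. Quench for 15 minutes with 500 µL of 80 µM biotin in 1 mM Tris, pH 8.8, then wash twice with NETN. Rotate 5 µL of packed beads with 2 mg of extract for 2 hours, wash up to five times with NETN and blot for the tag. Include biotin-only beads, the tag alone and a known binder such as CHD4. This recovers CHD6, but shows only association with supplied PAR, leaving direct binding and binding to cellular PAR unproven.

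With another protein or system, check first. Express the fusion and the tag alone, and treat with 5 µM PARG inhibitor, with and without 1 mM peroxide in culture medium, for 1 hour. Blot whole lysates for PAR, the tag and a loading control, confirming that peroxide induces PAR in tag-only cells. If transfection is inefficient, stain for PAR and score only tag-positive cells. If induction is similar, try the co-immunoprecipitation. If it is much lower with the fusion, use the beads.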